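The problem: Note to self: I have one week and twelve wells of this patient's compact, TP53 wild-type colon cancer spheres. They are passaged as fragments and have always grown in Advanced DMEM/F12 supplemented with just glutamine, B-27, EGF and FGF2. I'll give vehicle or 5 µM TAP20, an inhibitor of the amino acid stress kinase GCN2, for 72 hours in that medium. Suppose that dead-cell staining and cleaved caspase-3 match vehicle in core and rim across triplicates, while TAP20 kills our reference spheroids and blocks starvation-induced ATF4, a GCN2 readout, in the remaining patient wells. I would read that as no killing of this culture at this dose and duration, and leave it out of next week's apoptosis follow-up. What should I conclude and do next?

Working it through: The proposed reading is narrow, so the question is whether anything in the setup could hide killing that actually occurred, or leave the drug effectively untested.

The medium does more than keep the spheres alive. By formulation, Advanced DMEM/F12 supplies plentiful amino acids, and B-27 adds insulin and antioxidants, so GCN2 may have little to do and death may be buffered. That would undermine a claim that the tumour never needs GCN2. However, this is the culture's established medium, and the claim concerns only this culture. Depleting it would ask a different question.

Both components also contain albumin, which could bind TAP20, and compact spheres could slow its entry. Killing of the reference spheroids shows that the stock works, while suppression of ATF4 shows that it reaches the pathway in the patient's cells. Free drug could be higher during starvation if that medium contains less protein, but this would affect the explanation for survival, leaving the result at a nominal 5 µM intact.

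Compactness could also exclude antibody from the core. It would not explain a negative rim, however, and the much smaller dead-cell dye gives an independent reading that also covers death without caspases. Fragment passaging injures cells and produces uneven sizes, but it does so in both arms. The resulting scatter could conceal a small effect in triplicates, though hardly the substantial killing needed for a useful apoptosis study.

Finally, wild-type p53 could favour arrest over death under stress. Neither stain measures proliferation, so growth inhibition remains possible, as does death after longer exposure. Neither possibility contradicts the stated reading, and arrested cells would offer little to a follow-up on apoptosis.

None of these objections overturns the decision, and confidence in it is high. If the results arrive as supposed, the record should state that 5 µM TAP20 caused no detectable killing over 72 hours in the usual medium, despite blocking starvation-induced ATF4. The twelve wells should be used as planned and the culture left out of next week's follow-up.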